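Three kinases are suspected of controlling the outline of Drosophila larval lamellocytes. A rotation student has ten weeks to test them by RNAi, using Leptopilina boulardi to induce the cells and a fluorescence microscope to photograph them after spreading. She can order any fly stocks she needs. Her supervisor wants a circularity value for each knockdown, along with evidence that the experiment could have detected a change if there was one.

**Question 1. Which driver and controls should she order?**

She should order Tep4-Gal4 (BDSC 76750), with frl RNAi (VDRC 34412) as the positive control and luciferase RNAi (BDSC 31603) as the negative. Passing over Tep4-Gal4 because it marks progenitors would discard an effective tool, as it also works in lamellocytes. Knockdown of frl makes these cells stellate and lowers their circularity, as does knockdown of Rac2 or Cdc42.

**Question 2. Why would WAVE or Arp2/3 RNAi fail to give her supervisor the evidence he wants?**

Those knockdowns deform plasmatocytes but leave lamellocytes looking normal. The RNAi itself works: with Tep4-Gal4, WAVE is largely removed from the cells. Inhibiting Arp2/3 with CK-666 likewise leaves their appearance normal. Such a control would show no shape change even in a flawless experiment, and she could spend her rotation repairing an assay that had nothing wrong with it.

**Question 3. How should she get from crosses to an answer?**

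She crosses the driver at 25°C to both controls and at least two RNAi lines per kinase. After 48 hours, she replaces the adults with 5–8 female and 3–5 male L. boulardi G486, leaving them for two days.

She then bleeds wandering third-instar larvae bearing melanized injection sites into Schneider's medium with 10% FBS. The cells spread for one hour at 25°C on coverslips coated with 0.5 mg/ml concanavalin A. Fixation takes 15 minutes in 4% paraformaldehyde, followed by a brief rinse in PBS with 0.1% Triton X-100 and three PBS washes.

Staining takes two hours with anti-Atilla (1:100), then one hour with secondary antibody (1:1000) and phalloidin (1:100). She also stains for each kinase where possible.

Across three biological replicates, she calculates 4π × area/perimeter² for Atilla-positive cells. She should report each kinase line against luciferase and present the fall in circularity with frl RNAi as her evidence that the assay detects change.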